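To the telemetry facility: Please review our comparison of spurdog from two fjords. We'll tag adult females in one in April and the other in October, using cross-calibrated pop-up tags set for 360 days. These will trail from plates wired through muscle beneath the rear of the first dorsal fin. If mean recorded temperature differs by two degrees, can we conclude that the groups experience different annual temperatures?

Reviewers will think first of sensor offsets, which your cross-calibration handles. Our concern is that both averages depend on a fine fixing enduring a year's strain in pliable tissue. Tissue tends to give way slowly under such strain, so the end of each record is selectively lost.

At your chosen site, wires can migrate out after some six or seven months, probably pulled by the tag. Your April group would then record mainly summer and your October group mainly winter, and a seasonal difference could pass for a difference between fjords.

We recommend bringing the plates forward in both groups, so that the front wire crosses the cartilage at the first dorsal spine's base. Year-long retention is achievable there, though the evidence is sparse. Bring us a carcass of representative size so we can locate the cartilage and check clearance from the hard spine and vertebrae. In the field, feel for firmer resistance with the front needle, and keep the rear one parallel, through muscle.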